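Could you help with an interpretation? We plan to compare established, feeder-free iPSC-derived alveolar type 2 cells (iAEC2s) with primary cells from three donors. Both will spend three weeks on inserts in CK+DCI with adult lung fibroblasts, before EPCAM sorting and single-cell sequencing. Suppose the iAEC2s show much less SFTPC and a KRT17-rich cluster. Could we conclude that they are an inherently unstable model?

Your two populations have different histories, yet would receive a recipe built around one of them. Whichever candidate is further from its preferred conditions tends to look worse than it is. Microbiologists meet this with indole, which protects Pseudomonas against an antibiotic: a mutant can seem unprotected at the parent strain's dose, yet be protected at another.

Here the recipe belongs to the primary cells, so you could blame the iAEC2s for something the culture did. MRC5 fibroblasts lower their SFTPC within a week and drive a subset into a KRT17-positive transitional state. That evidence comes from one iPSC line, and with your adult fibroblasts it is only a suspicion. Three weeks is also long for cells that reach confluence about three times sooner.

So that result wouldn't establish instability. Grow the iAEC2s for a week with and without your fibroblasts, and measure SFTPC and KRT17. If the fibroblasts are responsible, the changes should follow coculture. For the benchmark itself, keep iAEC2s feeder-free at 400 cells/µL of Matrigel. Start primary cocultures about 21 days before capture and iAEC2s about 7 days before, aiming for similar confluence, and report both differences.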